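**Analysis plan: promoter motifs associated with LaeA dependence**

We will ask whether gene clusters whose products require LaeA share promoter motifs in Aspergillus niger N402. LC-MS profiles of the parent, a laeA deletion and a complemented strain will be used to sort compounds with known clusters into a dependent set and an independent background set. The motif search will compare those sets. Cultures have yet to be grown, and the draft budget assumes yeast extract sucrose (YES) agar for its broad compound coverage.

**Choice of media.** The motif search is only as good as the two sets, so we will base the sorting on Czapek yeast autolysate (CYA) agar and extend the budget accordingly. For reasons still unknown, N402 laeA mutants produce asperrubrol, atromentin and JBIR86 on YES but little or none on CYA. Sorting on YES alone could put dependent clusters in the background and weaken any real contrast. YES will be retained for the few compounds that the parent makes only there. Liquid nitrate minimal medium will be added if resources permit, although it misses atromentin and JBIR86.

**Measurements.** Each strain will be grown in triplicate per medium. Plates will be held for seven days at 25 °C in darkness, and agar pH will be measured at harvest. Three plugs of about 0.6 cm² will be extracted with ethyl acetate, dichloromethane and methanol. Extracts will be dried and redissolved in methanol for LC-MS.

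**Sorting.** For every compound and medium, we will compute R = mean mutant peak area / mean parent peak area, with its uncertainty. Media will never be averaged together. Where the parent does not make a compound, that medium cannot test for its loss.

- A clear, replicated loss reversed by complementation places a compound in the dependent set, with the medium recorded. Persistence on YES does not cancel this.
- Gains, including peaks found only in the mutant, form a separate set.
- A compound enters the background only if the parent makes it on at least two contrasting media and it is unchanged on all media tested.
- All others remain unassigned, including unchanged compounds made only on YES.

**Interpretation.** The mutants fail to acidify some media, so CYA losses may be indirect. If pH differs between strains, we will repeat the comparison on buffered medium before claiming direct regulation. We will exclude unassigned clusters from the motif search and describe the background as independent only on the media tested.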